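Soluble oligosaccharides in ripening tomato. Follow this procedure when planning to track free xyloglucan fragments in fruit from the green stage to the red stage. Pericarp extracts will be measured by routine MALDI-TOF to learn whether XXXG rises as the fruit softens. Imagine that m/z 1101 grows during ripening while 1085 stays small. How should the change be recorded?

1. Leave 1101 provisionally unassigned. It fits XXXG with potassium, oxidized XXXG with sodium, or both, and routine TOF cannot separate them. The oxidized sugar occurs in extracts of germinating Arabidopsis xyl1 seeds. Its presence in tomato is an open question, so use the seed procedure as a starting point.

2. Spot the extract again with excess sodium. Fruit is rich in potassium, and a potassium adduct should fall relative to 1085.

3. If the peak persists, try negative-mode LC-MS/MS first, because deprotonation puts the candidates 16 Da apart. Extract without glycanase, adjusting to 70% ethanol, and use size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid.

4. Search high-resolution data for unmodified XXXG at 1061.341 and oxidized XXXG at 1077.336. Fragment any 1077 ion, since a 136 Da loss to 941, replacing the usual 120 Da loss, marks the oxidized form.

5. Process pericarp with and without unmodified XXXG added before grinding. This checks recovery from fruit and reveals oxidation during preparation.

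6. Plot each verified form separately against ripening stage, and exclude unresolved 1101 signal from the unmodified XXXG curve.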